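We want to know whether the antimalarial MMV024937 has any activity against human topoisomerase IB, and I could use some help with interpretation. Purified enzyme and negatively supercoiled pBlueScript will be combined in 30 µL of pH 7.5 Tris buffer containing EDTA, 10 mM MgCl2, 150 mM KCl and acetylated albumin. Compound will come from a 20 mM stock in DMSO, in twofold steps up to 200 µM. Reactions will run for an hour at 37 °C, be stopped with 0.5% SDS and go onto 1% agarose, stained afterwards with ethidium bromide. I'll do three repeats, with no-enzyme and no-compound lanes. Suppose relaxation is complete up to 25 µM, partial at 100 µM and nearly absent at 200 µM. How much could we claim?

Let's start with what the gel measures. Active enzyme turns the fast supercoiled band into slower relaxed topoisomers, and staining afterwards keeps ethidium from disturbing that separation. EDTA is no obstacle, since topoisomerase IB needs no metal. So a supercoiled band that persists as the dose rises is what we expect from an inhibitor.

Could the solvent be responsible? Taking 20 mM down to 200 µM gives us 1% DMSO, or 0.3 µL per reaction, and at 100 µM we have at most that much. This enzyme ordinarily works well in several percent DMSO, so we would need an extraordinary sensitivity to explain near-total loss of relaxation. We can put 1% in every tube, including the no-compound lane, but solvent is an unlikely explanation.

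Could the compound act on the DNA? An intercalator unwinds the plasmid, so even active enzyme can leave a product that runs as supercoiled once the drug is removed. That would take substantial binding along the plasmid, and nothing given points to it. It matters if we want to claim direct action on the protein, and we could check by seeing whether relaxed plasmid becomes supercoiled with compound and excess enzyme. Aggregation is also conceivable at these concentrations, although albumin makes nonspecific sequestration of the enzyme less likely. Both are follow-up questions about mechanism.

We can therefore claim that MMV024937 inhibits DNA relaxation by human topoisomerase IB in vitro, weakly and dose-dependently, with a partial effect at 100 µM and a nearly complete one at 200 µM. The midpoint is roughly 100 µM under these conditions, but we shouldn't treat it as a binding constant, because an hour-long endpoint can hide modest slowing at lower doses. We can't yet claim camptothecin-like poisoning, selectivity, activity in cells or any connection to its antimalarial action.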